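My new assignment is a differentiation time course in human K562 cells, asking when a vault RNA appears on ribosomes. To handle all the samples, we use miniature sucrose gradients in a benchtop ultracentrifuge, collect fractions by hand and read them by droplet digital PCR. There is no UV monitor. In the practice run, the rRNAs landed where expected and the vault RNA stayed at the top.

Before committing the time course, I need to know whether the RNA was free in the cell or came loose in my tube. A smaller rotor won't prevent losses at lysis. I'll resolve the light particles on a full-size native gradient for about 16 hours and see whether the RNA has parted from its known proteins. If the complex survives natively, I can skip fixation.

Otherwise, the big decision is formaldehyde dose. The gentle treatments used for translation factors could leave me with a falsely flat time course. About 2% is my starting guess, though support for it is narrow, so I'll pilot 0, 0.5, 1, 2 and 3%.

Each condition needs cells equivalent to two 80% confluent 15 cm dishes. They get 100 µg/mL cycloheximide for 5 minutes, and it stays in thereafter. I'll rock them in serum-free medium with methanol-free formaldehyde for 10 minutes at room temperature, bring glycine to 100 mM, and promptly wash in cold PBS.

The pellet goes into 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂, 1.5 mM KCl, DTT and inhibitors, followed by Triton X-100 and deoxycholate at 0.5% each. Detergent won't be enough, and fixed polysomes can take sonication, so I'll give five 10-second microtip pulses on ice near 30% output. Then I'll clear cold for 10 minutes, filter at 0.45 µm and load 10–50% sucrose, scaling the load to my tubes.

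Per 400 µL of fraction, I'll add 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. Extraction follows an hour's shaking at 42°C and another at 55°C. Western aliquots get 15 minutes at 95°C.

Using rRNA to place the subunits, I'll calculate copies at 40S and heavier over all copies. The winning dose is where that stops climbing, or the highest with good lysis, even if the peaks spread.

I also want partners tracking the RNA, eIF3 centred on 40S, and an unrelated small RNA staying light. An unfixed aptamer pulldown, blotted for ribosomal proteins beside an aptamer-only control, will be my independent check. I'll label the plot as comigration.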